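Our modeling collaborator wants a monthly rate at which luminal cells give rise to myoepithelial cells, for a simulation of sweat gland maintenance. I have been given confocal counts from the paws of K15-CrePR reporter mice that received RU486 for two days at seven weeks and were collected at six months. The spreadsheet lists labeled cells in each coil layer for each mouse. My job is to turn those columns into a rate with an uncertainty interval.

A conversion rate assumes that the label started in luminal cells, and I cannot assume that for these mice. K15 specificity appears to broaden with age, and even a brief adult pulse marks long-lived myoepithelial cells. Dividing their count by elapsed time could produce a convincing rate when the true value is zero. I will tell our collaborator that this spreadsheet cannot supply the parameter.

We need a cohort given RU486 daily on postnatal days 5–9 and then aged without more drug. I will collect some at day 22 and their littermates at day 180, staining for K8 and p63. The quantity to compare is labeled myoepithelial cells over all labeled coil cells, per mouse. It must start near zero, with luminal labeling well above background. Separately housed, age-matched vehicle litters will show how much leak accumulates. I will consider fitting a rate only to an excess that neither starting contamination nor leak can explain.

Since labs disagree on how selective early induction is, I will first pilot both induction ages with our reporter.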